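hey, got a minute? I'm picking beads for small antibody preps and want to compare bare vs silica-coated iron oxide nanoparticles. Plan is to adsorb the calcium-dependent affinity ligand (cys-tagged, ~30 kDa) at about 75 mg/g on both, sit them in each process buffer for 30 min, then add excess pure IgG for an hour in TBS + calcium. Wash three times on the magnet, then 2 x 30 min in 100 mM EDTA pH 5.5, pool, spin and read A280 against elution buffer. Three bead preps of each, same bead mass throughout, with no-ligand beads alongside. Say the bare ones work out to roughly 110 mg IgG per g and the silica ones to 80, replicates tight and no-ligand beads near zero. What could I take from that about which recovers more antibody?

Your ligand is adsorbed, so some could come off in the EDTA and be counted as IgG at 280 nm, which the no-ligand beads wouldn't reveal. Could that account for a 30 mg/g gap? IgG absorbs about 1.4 per mg/mL. If the ligand absorbs roughly 1, the bare beads would have to shed about 40 mg/g more than the silica ones, over half their entire load. If it's a tryptophan-free protein A derivative, even losing all of it wouldn't be enough. You'll also have removed the loosely held fraction by soaking in every process buffer beforehand, so a loss that large during the final elution is implausible. Any capacity lost in those soaks is fairly counted in what each bead delivers.

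So I'd take the result as it stands. The bare beads recover about 30 mg more IgG per gram, or nearly 40% more, under your conditions. The tight replicates show that it holds across preps, and the blanks show that recovery depends on the ligand. For yield, pick the bare ones.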